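In the soluble enzyme mixture released at the lamina propria surface of distended mouse bladders with the muscle removed, calcium-free buffer containing EGTA and Mg²⁺ speeds ATP breakdown but slows ADP breakdown, compared with buffer containing both ions. More ADP builds up from ATP, and supplied ADP yields no detectable AMP. Yet AMP still forms from ATP about as well as usual. If you assume one cation dependence for the whole pathway, or infer it from an ATP reaction alone, you can miss the inhibited ADP step. Results differ between labs, so check the pattern in your own preparation.

The likely explanation for slower ADP breakdown is that this activity needs Ca²⁺ more than Mg²⁺. Calcium might also restrain ATP breakdown by competing with Mg²⁺, but that is unproven. EGTA itself could instead cause either effect, for example by binding trace metals.

By default, measure each step separately. This is one workable recipe:

1. Collect the enzymes in normal Krebs-bicarbonate buffer at pH 7.4, containing 1.8 mM Ca²⁺ and 1.2 mM Mg²⁺, so that ion changes cannot affect their release.
2. For each reaction, concentrate 2.9 ml, roughly one bladder's bath, to about 80 µl on a 10 kDa filter.
3. Wash twice with 2.9 ml of calcium-free buffer containing 1.2 mM Mg²⁺ and 5 mM EGTA, and make up to 200 µl. Washing may cost activity, so wash controls identically in normal buffer.
4. Run separate reactions with 2 µM etheno-ATP and 2 µM etheno-ADP at 37°C. Follow these fluorescent substrates and all their products by HPLC for 60 minutes.

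To check the pattern, prepare three enzyme batches, each pooled to supply four reactions. Split each between the two buffers, matched at pH 7.4, and sample the ATP and ADP reactions at 0, 10 and 60 minutes. If the control barely consumes ADP, concentrate the enzymes further before judging that step. If ATP loss speeds up while ADP loss slows, plan for ADP buildup in the calcium-free buffer. If not, use the cation dependence you measured instead.

The pattern holds with etheno substrates in at least one mouse strain. It does not appear when only Mg²⁺ is omitted without a chelator, and omitting both ions with EGTA present nearly stops ATP breakdown. For other tissues, membrane-bound enzymes or unmodified nucleotides, run the check before assuming either direction. Choose your buffer only after testing it with ATP and ADP separately.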